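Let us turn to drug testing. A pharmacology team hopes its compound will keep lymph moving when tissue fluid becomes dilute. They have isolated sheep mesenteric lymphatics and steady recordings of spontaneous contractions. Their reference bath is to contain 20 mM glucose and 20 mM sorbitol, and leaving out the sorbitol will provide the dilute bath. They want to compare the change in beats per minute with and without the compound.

Imagine that the vessels speed up. Did they sense dilution, or did we wash away a brake? Sorbitol near this dose slows rat diaphragm lymphatics by roughly a fifth at normal osmolarity. We cannot assume the same for sheep, but this design cannot exclude it.

The team should make mannitol the removable solute. Before that, they should compare beating at 20 and about 5 mM glucose and select a level that leaves the rate intact, because glucose can be a second brake.

Then they find out how long mannitol is harmless. They record five minutes in glucose-only solution, follow with twenty in mannitol at matching osmolarity, and compare against vessels never switched. The period of agreement limits total exposure. Even in rat diaphragm, that is only about twenty minutes.

Consequently, equilibration and drug preincubation belong in the non-suppressive glucose-only bath. Only afterward come five minutes of mannitol baseline and a single dilution. They should follow each minute against undiluted mannitol controls, with and without drug, since early acceleration can give way to slowing.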